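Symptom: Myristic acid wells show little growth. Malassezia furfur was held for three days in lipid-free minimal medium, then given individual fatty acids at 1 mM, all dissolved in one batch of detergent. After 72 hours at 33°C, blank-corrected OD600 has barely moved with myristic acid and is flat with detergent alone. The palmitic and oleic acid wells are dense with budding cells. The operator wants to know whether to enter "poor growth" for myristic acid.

Diagnosis: The carrier causes false negatives when starved Malassezia receives fatty acids in Brij-58. In that case even palmitic and oleic acids fail, and the remedy is 1% Tergitol NP-40. Here both acids support growth in the same detergent, so the carrier is working.

Action: Accept the reading and keep the present stocks. Enter "poor growth on free myristic acid at 1 mM", which is the expected behaviour for this yeast. Keep the word "free", because the cells may still use that chain when it is supplied as a phospholipid.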